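Electroporation from the brain's ventricle is meant to deliver genes to neural stem cells. In adult mice it reaches almost none of those that grow into spheres in culture, probably because it selects surface cells. Normal sphere growth after a knockout delivered this way cannot clear the gene of involvement.

Our sorting users face a related problem. Soon after a mouse heart attack, most activated fibroblasts have no signal from their activation reporter, which probably trails the protein. They land in the negative tube and make the two samples look alike. In either case, missed cells hide a real difference, if there is one.

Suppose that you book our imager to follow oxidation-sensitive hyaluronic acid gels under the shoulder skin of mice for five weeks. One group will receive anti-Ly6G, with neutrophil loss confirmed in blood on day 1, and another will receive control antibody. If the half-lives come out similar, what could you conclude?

One early blood sample would be vouching for another site over several weeks. Like the negative tube, the treated gel still contains the cells it supposedly lacks. Like the untouched stem cells, they can carry on working, and probably make enough oxidant to hide their lineage's importance.

Similar half-lives are no evidence that other cells took over. Please report only that depleting circulating neutrophils did not appreciably change degradation, and that their role is unresolved. Bring us explants from day 1 and near the control half-life for counts with intracellular Ly6G staining. Since even a small remainder may suffice, also test matched gp91phox-deficient mice, which cannot mount the oxidative burst, and irradiated mice given stem cell transplants. Blocked degradation in the former, with breakdown following neutrophil return in the latter, supports a key role for functional neutrophils without excluding macrophages.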